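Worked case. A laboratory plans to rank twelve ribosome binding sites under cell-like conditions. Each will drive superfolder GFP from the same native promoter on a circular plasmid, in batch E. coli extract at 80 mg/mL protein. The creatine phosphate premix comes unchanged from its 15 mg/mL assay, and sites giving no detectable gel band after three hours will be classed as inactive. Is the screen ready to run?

Exonucleases in the extract would threaten linear templates, but these plasmids offer them no free ends.

The weak point is a recipe borrowed from a much more dilute assay. Component levels are optimised together, so a large change in one can displace the optimum of another and depress the whole system. For E. coli extract, it is an empirical finding, still without an agreed explanation, that the nucleoside triphosphate (NTP) requirement is displaced. The screen could lose about 80% of its signal. Weak but functional sites might then fall below detection and be recorded as inactive.

The screen should wait for a pilot with one dependable construct. Concentrated extract needs more NTPs, and two to three times the normal amount can regain much of the yield, although such amounts can inhibit a conventional reaction. Prepare a separate stock, with 1× giving 1 mM each of ATP and GTP and 0.67 mM each of CTP and UTP. Test 1×, 2× and 3× at 15 and 80 mg/mL, beginning with about 14 mM added magnesium at 2×. Refine magnesium around the winner, verify it on a second day, and screen all twelve sites at the NTP level chosen for 80 mg/mL.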